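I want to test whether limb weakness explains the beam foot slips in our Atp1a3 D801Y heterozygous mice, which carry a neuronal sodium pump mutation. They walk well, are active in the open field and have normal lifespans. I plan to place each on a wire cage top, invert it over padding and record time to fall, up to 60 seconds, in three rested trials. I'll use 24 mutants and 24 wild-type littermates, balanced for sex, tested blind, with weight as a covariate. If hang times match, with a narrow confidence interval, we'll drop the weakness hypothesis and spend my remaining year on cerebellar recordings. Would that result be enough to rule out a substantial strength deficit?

Your littermates, blinding, sex balance and weight adjustment cover the main sources of bias, and 24 per group should give reasonable precision. The remaining issue is how much strength the task demands.

A 25-gram mouse needs about 0.25 newtons to support itself, while healthy adults typically produce around 1.5 to 2.5 newtons in a four-limb grip test. Sustained hanging is harder than a brief pull, but that is still a severalfold reserve. A mouse that had lost a third of its strength would go from using roughly an eighth of its peak force to roughly a fifth. It might tire sooner, but healthy mice can often hang for several minutes, so it could easily last 60 seconds.

Both groups could therefore score at or near the maximum. You would get matching times and a very narrow confidence interval simply because you stopped the clock before they differed. Good walking and open-field activity don't close that gap, since neither requires near-maximal force. Mice can also compensate for weak hindlimbs by hanging mainly from their forelimbs, while beam slips often involve the hind feet.

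Removing the time limit would help, but falls would then reflect endurance, motivation and coordination, and coordination is your competing explanation. You need a measurement of force itself.

So no, matching hang times would not rule out substantial weakness. Replace the hang test with force-meter grip measurements in the same blinded cohort, measuring forelimbs and hindlimbs separately. Decide beforehand what deficit would matter, perhaps 15%, and move on to the cerebellar recordings if the weight-adjusted confidence intervals exclude a loss that large.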